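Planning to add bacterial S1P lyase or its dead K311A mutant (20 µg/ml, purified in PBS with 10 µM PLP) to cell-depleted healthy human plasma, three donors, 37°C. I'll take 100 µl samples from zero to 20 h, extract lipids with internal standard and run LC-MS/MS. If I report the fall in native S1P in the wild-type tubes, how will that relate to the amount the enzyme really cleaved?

The useful detail is that the plasma is cell-depleted. A fall in concentration is a net change, so it would understate cleavage if S1P were being replenished and overstate it if S1P were disappearing by another route. In whole blood, replenishment would matter because red cells and platelets release S1P. You've removed those sources, along with the cell-surface phosphatases that do much of the clearing.

Could plasma itself make enough over 20 hours to matter? Autotaxin can generate S1P from sphingosylphosphorylcholine, but that precursor is at roughly tens of nanomolar, against roughly 0.5 to 1 µM S1P. Any soluble sphingosine kinase has little substrate or ATP. S1P carried on HDL and albumin is also fairly stable, and background drift will show in the K311A tubes, which share the plasma, buffer and PLP. Carrier binding may slow the enzyme, but extraction recovers bound and free S1P together, so it doesn't upset the accounting.

The fall will therefore be a good measure of the amount cleaved, essentially mole for mole, since the reaction is irreversible. Expect the mutant tubes to stay near their starting level while the wild-type tubes drop. For each donor, take mutant minus wild type at the same time point. Each 0.1 µM of difference corresponds to 10 pmol cleaved per 100 µl sample.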